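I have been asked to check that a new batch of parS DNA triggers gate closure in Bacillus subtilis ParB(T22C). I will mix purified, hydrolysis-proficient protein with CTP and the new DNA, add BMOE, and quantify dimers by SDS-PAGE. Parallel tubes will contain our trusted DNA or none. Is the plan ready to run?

A bad protein preparation could mimic bad DNA, but the trusted batch will expose that. What makes me pause is the reliance on catching a reversible state. If molecules leave it much faster than they enter, an active process looks idle.

Inside cells, this very protein gives barely detectable dimer with every parS present, probably because hydrolysis leaves much localized ParB open. Hydrolysis-blocked E78Q closes largely without parS, so cellular loading needs a direct assay such as ChIP.

My protein is purified, however, and with CTP and parS it is known to give a clear dimer. I will run the three tubes as written, divide dimer by total ParB, and accept the DNA if it raises that fraction as the trusted batch does.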